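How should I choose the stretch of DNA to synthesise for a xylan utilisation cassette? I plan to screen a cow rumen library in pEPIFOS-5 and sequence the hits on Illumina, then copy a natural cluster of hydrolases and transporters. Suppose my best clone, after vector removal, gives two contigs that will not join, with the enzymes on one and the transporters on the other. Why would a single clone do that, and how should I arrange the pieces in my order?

Hold the order, because those genes may never have been a cluster. Rumen clones in pEPIFOS-5 can carry two separate inserts in one circle, separated by two complete vector backbones. The contigs can still total a normal insert length, just over 30 kb, so your enzymes and transporters could come from different organisms without the size warning you.

Nobody has tested how this comes about. Ligation may build the double circle, with short-read assembly and vector removal then hiding it, or two fosmids may fuse inside the cell. Your next step is the same in either case.

Sequence the fosmid with long reads, for example on a MinION, and assemble the whole circle with the vector left in. Look for reads that leave one contig, cross an entire backbone and enter the other. Confirm the assembly by digesting with an enzyme that cuts the inserts but spares the vector.

If the contigs join with no vector between them, copy that arrangement. If backbones separate them, subclone each insert and base your cassette on the one that degrades xylan.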